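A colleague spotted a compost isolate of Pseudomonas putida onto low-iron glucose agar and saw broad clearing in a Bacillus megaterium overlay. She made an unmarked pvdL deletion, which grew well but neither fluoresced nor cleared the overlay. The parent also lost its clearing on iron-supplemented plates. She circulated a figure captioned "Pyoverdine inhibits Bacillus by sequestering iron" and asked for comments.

The experiments support a narrower caption: "Inhibition requires pvdL and low iron; the compound is unidentified." Her two tests look independent, but each disables the same pathway. If another antibacterial product needs that pathway, it disappears along with the fluorescence.

The main missing experiment is to put pyoverdine itself on the overlay. She should recover it from filtered supernatant on C18, using a water wash and 70% acetonitrile elution, then remove the solvent and check purity by HPLC. Doses should bracket her isolate's output on the same glucose agar, beside solvent and iron-loaded controls.

She should also try to obtain pyoverdine without clearing, for example by growing the isolate in casamino acids and comparing extracts on her original agar. Such a result would argue that pyoverdine is insufficient.

Her caption may well prove right. It stands if realistic doses give broad clearing, activity purifies with pyoverdine, and iron loading abolishes it. If she sees only a faint rim, she should fractionate the culture and assay everything, including the most hydrophobic material.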